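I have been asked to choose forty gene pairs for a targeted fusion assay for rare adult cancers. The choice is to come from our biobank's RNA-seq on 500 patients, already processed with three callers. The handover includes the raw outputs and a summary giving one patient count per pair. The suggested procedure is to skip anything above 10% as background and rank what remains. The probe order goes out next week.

Whatever I exclude now, the assay will never look for, so I need to know what those counts contain. If they pool all reports, one error-prone caller could lift a real target above 10%. Its rarer mistakes would also survive and compete for my forty places.

I will go back to the raw files, align gene names and partner order, and keep the caller labels. A patient counts only if two or more callers found the pair in a single sample. Dividing by 500 gives the frequency I will use for both exclusion and ranking, once I have checked that 10% is well above our commonest driver.

Beside it I want each caller's individual rate. If only one rate is high, I will discount that caller and read the others' evidence. Established pathogenic pairs stay eligible with two votes, and I will inspect their lone detections.

I cannot assume this recount works here. Before ordering, I will hold out each confirmed patient, disable the exception for established pairs, and trace any true fusion that disappears.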